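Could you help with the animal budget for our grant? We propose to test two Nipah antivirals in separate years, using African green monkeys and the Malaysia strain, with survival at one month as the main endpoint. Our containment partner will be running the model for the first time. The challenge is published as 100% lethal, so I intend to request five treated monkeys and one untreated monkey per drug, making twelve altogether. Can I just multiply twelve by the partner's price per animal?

Settle the head count first, because twelve animals are unlikely to buy an answer. Some untreated African green monkeys survive this challenge despite confirmed infection, and a published claim of complete lethality can rest on one comparable animal. If half survived unaided, an inactive drug would leave two or three of your five alive, and your only control would die half the time. Those survivors could not establish protection.

I would build the budget this way.

1. Give each trial a full concurrent control group. Your partner has no run of untreated deaths in its own setup to justify a small one. This is the largest change to your design.
2. Choose a range of untreated survival rates and the smallest benefit worth detecting. Include 50% untreated survival as a planning case, without presenting it as the model's true rate.
3. Calculate power for each case. For a candidate group size, list all possible pairs of survivor counts and add up the binomial probabilities of those that pass your chosen test. Six per group is a suggested minimum that has not been tested, so start there and let the calculation adjust it.
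4. Expect the number to rise. With half the controls surviving and a drug that saves every animal, a two-sided Fisher's exact test at 0.05 has only about 10% power with six per group, and about 80% with twelve. Partial protection needs more.
5. Cost the resulting number. Twelve per group in two trials means 48 monkeys, so multiply 48 by the full cost of purchase, housing, assays and pathology, then add fixed facility charges.
6. Explain in the justification that the controls also measure the local baseline, and that efficacy will be judged by the difference between groups.

If the total exceeds the funding cap, request one adequately powered trial of your stronger candidate.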